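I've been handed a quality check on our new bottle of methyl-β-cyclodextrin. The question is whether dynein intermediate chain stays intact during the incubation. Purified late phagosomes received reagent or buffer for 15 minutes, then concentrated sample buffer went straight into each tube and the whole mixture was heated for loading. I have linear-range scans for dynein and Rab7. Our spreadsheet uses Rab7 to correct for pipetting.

First I need to follow what went into the lanes. Nothing was pelleted or discarded after treatment, so any Rab7 released from the membrane is still in the sample. Extraction cannot have shrunk my denominator, and the spreadsheet is suitable.

I would worry if these were recovered organelles. Removing cholesterol can cost them roughly half their Rab7 and flotillin, while dynein holds on in a less clustered state. That yields a spurious twofold rise in dynein over Rab7, and movement can stop without motor loss. Experience differs among labs, so for a pellet experiment I would check each protein against bead count.

Today I'll subtract background, divide full-length intermediate chain by Rab7, and express each treated value relative to its buffer partner. As with any degradation check, I'll look for smaller fragments of either protein. If the ratio stays near one and no fragments appear, I'll record no detectable breakdown. My note will specify that this describes total protein in the reaction, which is what I was asked about.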